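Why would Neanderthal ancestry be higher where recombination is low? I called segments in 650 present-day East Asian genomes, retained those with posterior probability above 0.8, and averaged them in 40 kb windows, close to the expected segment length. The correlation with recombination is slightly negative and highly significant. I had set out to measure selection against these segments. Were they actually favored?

Your data are the product of two processes. First, some 2,000 generations of crossovers cut Neanderthal chromosomes into pieces, leaving longer ones where recombination is low. Then a program reported the pieces with enough evidence to pass 0.8, which favors long ones. Regions of low recombination can thus look enriched without any advantage. Adding people does not help when the same short piece is overlooked in all of them.

Segment length is therefore a poor guide to resolution. Expect different callers to match only loosely over tens to hundreds of kilobases, and closely only above several megabases. Establish this for your cohort before interpreting the sign.

- **Vary the calling.** Use around three methods, making tracks from average posteriors and from both lenient and strict cutoffs.
- **Align the tracks.** Interpolate them and recombination to equally spaced positions, and cap outlying rates. Use genetic distance if you want to study timing.
- **Separate the scales.** Run a maximal overlap Haar wavelet transform per chromosome. A single window correlation can conceal opposite signs at different scales.
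- **Compare callers first.** For every scale, get variances from mean squared coefficients and correlations from paired coefficients. Weight eligible chromosomes by length and use a chromosome jackknife.
- **Bring in recombination.** Find its correlation ρ with each track at each scale. That scale adds ρ√(pq) to the total, p and q being its proportions of each signal's variance. Among-chromosome and leftover scaling terms make up the balance.

A broad-scale positive correlation that persists across tracks supports selection against introgression, once you have considered gene density. A fine-scale negative one that shifts with caller or cutoff is probably an artifact, and even a stable one might reflect a common bias. Nobody has the true map, so a real reversal of selection remains possible, but your present result does not establish it.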